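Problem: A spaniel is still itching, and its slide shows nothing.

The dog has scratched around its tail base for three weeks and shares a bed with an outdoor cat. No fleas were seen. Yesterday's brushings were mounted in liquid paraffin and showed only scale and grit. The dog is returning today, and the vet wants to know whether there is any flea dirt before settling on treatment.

Reserve half of a fresh, dry sample for a wet-paper test before any oil touches it. Sparse flea dirt often escapes notice on a slide, and nearly half of the dogs with detectable dirt may be negative by microscopy. Yesterday's oily material cannot be reused.

Rub the whole coat vigorously with your fingertips above a clean surface, discard hair and scabs, and split what remains. Distribute the reserved half over white blotting paper and wet it with three drops of water. Set a timer for ten minutes. Once it has dried, flick the back of the sheet and look for red-tinged halos.

Use the waiting time to search the remaining half in paraffin at ×40 total, with the condenser lowered, for dark red commas or rounded pieces. Treat even one finding on either half as positive.

If only the paper is positive, inspect the scratched area, since the dog's own blood also makes halos. How often such results are false is uncertain. If both halves are clear, write "not detected".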